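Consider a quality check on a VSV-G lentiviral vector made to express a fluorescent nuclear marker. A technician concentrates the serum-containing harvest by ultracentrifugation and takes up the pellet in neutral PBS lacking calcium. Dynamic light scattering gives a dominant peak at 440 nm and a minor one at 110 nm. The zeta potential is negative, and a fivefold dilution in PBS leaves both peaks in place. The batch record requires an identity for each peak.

The likely assignment is self-aggregated vector at 440 nm and free virions at 110 nm. Negative charge and persistence on dilution do not establish that the large material is debris. These virions can adhere to one another whenever serum protein is scarce relative to virus.

Test this by restoring serum. Measure sample, diluent and processed mock harvest at fixed attenuation and position, and inspect the correlation curves. Titrate serum to 10% at several vector dilutions, including carryover in the total and keeping pH below 7.4. For each mixture, calculate R = aggregate intensity / free-virus intensity. Expect R to fall roughly tenfold or more when serum is ample.

Serum scattering also lowers R, so verify that the treated sample retains its signal after 0.2 µm filtration. Untreated clusters should be held back, which is why routine sizing samples are left unfiltered. Finally, confirm that anti-VSV-G antibody and magnetic beads remove the large peak.

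This pattern rests on one laboratory's preparations. Stabilized or chromatographically purified stocks may differ, and vector with a high-mannose envelope may resist dispersal by serum.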